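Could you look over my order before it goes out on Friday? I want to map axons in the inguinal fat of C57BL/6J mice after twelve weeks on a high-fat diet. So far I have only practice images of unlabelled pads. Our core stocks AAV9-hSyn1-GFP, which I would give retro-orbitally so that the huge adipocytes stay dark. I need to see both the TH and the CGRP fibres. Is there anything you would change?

I would switch the promoter to EF1α. In this depot, systemic AAV9-hSyn1 can skip both populations you need, although most nerves there contain synapsin, and anti-GFP will not bring them back. EF1α labels both and lights up fewer non-neuronal cells than CAG.

Give 1e12 vector genomes per mouse, wait four weeks, and pick out your axons by counterstaining for TH and CGRP alongside GFP. Experience varies between labs, so first try a few animals on each diet and count how many stained fibres of each type are also GFP-positive.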